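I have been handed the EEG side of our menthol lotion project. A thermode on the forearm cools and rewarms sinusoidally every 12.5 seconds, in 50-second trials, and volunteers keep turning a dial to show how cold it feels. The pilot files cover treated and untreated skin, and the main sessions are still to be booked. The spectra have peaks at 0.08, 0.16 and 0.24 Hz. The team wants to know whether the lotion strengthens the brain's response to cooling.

My instinct is to add the three peaks, but the dial bothers me. People are judging and moving in step with a very slow stimulus, which can add harmonics while leaving the fundamental much the same. If menthol changes how they work the dial, a sum could pass that off as a sensory effect. I will make 0.08 Hz alone the outcome.

Here is what I need to do.

1. I will book identical runs with and without the dial for both skin conditions, with the high-pass cutoff at 0.01 Hz.
2. I will look for brief evoked deflections, since one recurring every cycle can imitate a slow oscillation even at the fundamental.
3. I will remove these the same way everywhere. From each trial s0, a 0.5-second moving mean gives s1. A 2-second median filter on s1, followed by a Gaussian with a 1-second full width at half maximum, gives s2. I keep s0 − s1 + s2. I can adjust the windows to the deflections, provided they stay far below 12.5 seconds.
4. I will Fourier transform each four-cycle trial and average log power over trials to get L, using Cz and its neighbors with an average reference. Unpadded bins are 0.02 Hz apart, so my score is L(0.08) − [L(0.06) + L(0.10)]/2.
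5. I will check that scores exceed zero across volunteers and that coherence of the trial phases at 0.08 Hz, |mean(exp(iφ))|, beats a random-phase null. Then I can compare treated and untreated skin. If neither condition passes, I report no reliable response.
6. I will compare dial and no-dial runs frequency by frequency. A harmonic counts only if it remains without the dial, and its estimate must come from those runs.

The evidence for this task effect is thin, and I cannot assume cooling behaves like heat or sound, so that last comparison must cover the fundamental too. For now, the pilot's fundamental is provisional, and I will list its harmonics separately as possibly task-related.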